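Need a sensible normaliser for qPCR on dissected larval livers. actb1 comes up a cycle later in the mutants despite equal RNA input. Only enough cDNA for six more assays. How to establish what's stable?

I'd use the geometric mean of eef1a1l1 and rpl13a, assuming these are zebrafish, but check them before committing. A one-cycle shift could mean either half as much actb1 or half as much effective cDNA, since equal RNA input doesn't guarantee equal quality or reverse transcription.

Taking six assays to mean six genes across your samples, I would do this:

1. Stretch the cDNA first. Abundant references usually tolerate a further five- to tenfold dilution, costing about 2.3 to 3.3 cycles, so three candidates could use less than one assay's worth. Check primers on spare whole-larva cDNA for a single melt peak and 90 to 110% efficiency.
2. Run eef1a1l1, rpl13a and a candidate unrelated to translation, such as tbp, because the first two can shift together in growth mutants. As tbp is less abundant, dilute less for it. Use at least three biological replicates per genotype, with both genotypes on the same plate.
3. Compare the shifts. If the candidates hold steady and only actb1 is late, drop actb1. If all are about a cycle late, suspect input, RNA quality or reverse transcription, and actb1 may be fine. If that shared gap closes on dilution, suspect inhibitors.
4. Calculate the Cq difference between each pair of candidates in every sample. Choose a pair whose difference varies little and shifts by less than about 0.3 to 0.5 cycles between genotypes, ideally from different pathways. Averaging their Cq values gives you the geometric mean normaliser.
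5. Spend the remaining cDNA on your targets, which should leave at least three assays.

If no pair agrees, try another candidate such as b2m or ubiquitin, and treat target changes of twofold or less as unresolved. I'd avoid gapdh, which follows liver metabolism. For the next prep, quantify RNA with a fluorescent dye, because absorbance is unreliable at larval liver yields and could explain the whole shift.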